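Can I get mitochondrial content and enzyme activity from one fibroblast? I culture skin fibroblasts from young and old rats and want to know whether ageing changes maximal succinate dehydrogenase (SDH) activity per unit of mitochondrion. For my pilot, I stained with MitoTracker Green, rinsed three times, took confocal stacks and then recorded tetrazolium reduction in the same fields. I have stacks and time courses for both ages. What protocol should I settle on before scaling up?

Use matrix-targeted GFP as your label. MitoTracker Green can depress maximal SDH activity after just 15 minutes at 200 nM, despite extensive rinsing and an artificial electron carrier, whereas GFP has no detected effect. Your pilot may therefore read low. There is no established correction, so measure unstained sister cultures to see how far off it is. The evidence is narrow and concerns human airway smooth muscle, which makes your own controls essential.

1. Give adherent cells CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C, then wash with PBS. Airway muscle then gets 48 hours without serum, which you should not assume fibroblasts need.
2. Choose evenly labelled cells that do not overlap. Plan on a little over half being labelled, though rat cells may differ.
3. Collect 0.5 µm confocal slices, deconvolve and threshold. Mitochondrial volume divided by cell volume gives volume density.
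4. At 22 °C, add 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4. About 10 mM succinate suffices for permeabilised cells. Titrate to confirm saturation.
5. Read calibrated optical density (OD) at 570 nm every 15 seconds, leaving out the nucleus. Fit the linear stretch, roughly eight minutes, and subtract the slope without succinate.
6. Calculate formazan production as (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm). Use optical slice thickness as the path, after checking that OD scales with it. Divide the rate by volume density.
7. At both ages, confirm that labelled, imaged cells match unlabelled cells in activity, using 20–30 cells per group.

Keep your pilot volumes out of the final dataset. GFP gives higher densities than MitoTracker Red, and which is more accurate is unresolved, so use one label throughout. Report the result as enzyme capacity, since it does not measure ongoing respiration.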